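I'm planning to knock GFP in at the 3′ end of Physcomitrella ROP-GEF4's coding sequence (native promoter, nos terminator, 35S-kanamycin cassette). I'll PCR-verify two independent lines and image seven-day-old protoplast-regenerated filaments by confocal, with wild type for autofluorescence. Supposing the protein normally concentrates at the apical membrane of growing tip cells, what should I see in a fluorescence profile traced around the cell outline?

The main thing I'd weigh is whether the insertion changes the cells you want to describe. Replacing the native 3′ region with the nos terminator can alter transcript stability, and the nearby 35S promoter can influence expression. Those effects would mostly change brightness, however, since position is set by the protein's interactions at the tip. To erase the pattern, you would need enough excess protein to overwhelm those interactions, or a fusion defective enough to lose its targeting. Neither is the likely outcome of a native-locus GFP knock-in in moss. Normal tip shape and growth in both lines would make a serious disturbance less likely still.

The other consideration is signal. A GEF at native levels may be dim, while chloroplasts are bright. But you are tracing the cell edge, the extreme apex is relatively free of chloroplasts, and wild type imaged at the same settings will reveal any wall or plastid contribution. Low abundance could make the trace noisy, but it is unlikely to move the peak or create an apical cap found only in the tagged lines.

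In a medial section of a growing tip cell, tracing from one flank over the dome and down the other should give you a single, roughly symmetrical peak centred at or near the apex. Intensity should fall through the shoulders to a low level on both flanks, near wild-type background or slightly above it because of cytosolic GFP. Plot it against distance along the outline, with the apex at zero. Both lines should show the same shape even if their peak heights differ, while tips that have stopped growing may have a weaker cap or none. Your plan should show this as it stands.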